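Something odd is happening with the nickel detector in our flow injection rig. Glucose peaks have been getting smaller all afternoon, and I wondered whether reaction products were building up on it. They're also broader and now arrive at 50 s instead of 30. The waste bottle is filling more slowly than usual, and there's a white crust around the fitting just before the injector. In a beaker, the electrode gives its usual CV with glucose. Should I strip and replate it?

No, keep the electrode. Its normal CV argues against fouling, and late, broad peaks with less waste mean low flow, about 60% of normal. The crust almost certainly marks a leak, where carrier has dried.

Stop the pump and, wearing gloves and goggles for the alkali, rinse and remake that fitting with a square-cut tube end and a new ferrule. Reprime, then weigh five minutes of outflow against the set rate.

If it is still low or leaks again, measure the flow before the injector. Normal flow there means a downstream blockage, so flush the injector and cell with warm water. Low flow points to worn pump tubing, trapped air or a clogged inlet filter.

Once peaks return to 30 s, recalibrate and rerun this afternoon's samples.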